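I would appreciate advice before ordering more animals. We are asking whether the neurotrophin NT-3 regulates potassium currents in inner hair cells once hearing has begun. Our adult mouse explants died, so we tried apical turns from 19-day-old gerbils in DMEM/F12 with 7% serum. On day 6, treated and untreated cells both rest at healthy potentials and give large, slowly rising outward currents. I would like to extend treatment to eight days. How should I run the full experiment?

Stay with gerbils, whose apical cells remain recordable for at least eight days, but change the medium. That slow rise suggests both groups have regressed. DMEM/F12 contains about 1.1 mM calcium, enough to close most resting transducer channels and remove the depolarisation that keeps cells mature. Fast BK current then vanishes by about day 5, leaving the delayed rectifier, and immature I_K1 returns, reaching around 100 pA by day 8. Resting potential hides this, because I_K1 can substitute for the mature KCNQ4 current.

1. Culture tissue from animals aged 18–24 days at 37 °C on collagen-coated coverslips, in 100–150 µl DMEM/F12 with 10 mM HEPES, your serum and ampicillin.
2. Buffer free calcium to about 40 µM, as in endolymph, using roughly 2.2 mM HEDTA. Verify this for your complete medium. This step matters most for retaining BK. Potassium at 40 mM helps less.
3. Run NT-3 and vehicle side by side, adding acute tissue and ordinary-medium controls as references.
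4. Step from −84 mV to near −25 mV and measure BK at 0.7–1 ms.
5. Obtain the delayed rectifier by subtracting this early current from that at 160 ms.
6. Measure KCNQ4 current at −124 mV as peak minus steady inward current. Its loss in explants is plausible but unconfirmed.
7. Hyperpolarise from −64 mV to find I_K1, which activates where KCNQ4 deactivates. Do not fit leak at very negative voltages, or you will subtract it away.
8. Check dependence on transduction by adding 50 µM d-tubocurarine to some low-calcium cultures. BK should decline as in ordinary medium, with I_K1 appearing by about day 4.

Remember that any treatment altering transduction or depolarising cells could change these currents indirectly. The time course rests on few cells, so establish it in your own controls.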